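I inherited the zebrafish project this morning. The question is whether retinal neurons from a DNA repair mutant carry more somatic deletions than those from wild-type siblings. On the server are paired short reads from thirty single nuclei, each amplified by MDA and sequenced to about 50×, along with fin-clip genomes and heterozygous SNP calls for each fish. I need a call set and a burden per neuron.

Chimeras will imitate deletions, so I need reads covering both a junction and a SNP. A real deletion should occupy its whole haplotype. But can I trust every reference label? No, because aligners misplace and mis-clip junction reads. Insisting on purity could cost me nearly a third of real events.

After rescoring reads against each junction's consensus, I'll accept candidates with at least two supporters, at most one dissenter on that haplotype, and no supporters on the opposite one. I'll remove those with excess inverted pairs or retained internal heterozygosity, and any the fin data cannot clear as non-germline.

What pays for my leniency? Errors fade with increasing support, while the true rate should stay flat. For each neuron, I'll compute T(c), candidates with c supporters per position with c phaseable reads, and fit k1 + E(c), where E(c) = k2·exp(−k3(c−2)), all parameters nonnegative. My cutoff is the first c whose upper-tail ΣE/ΣT is below 0.1. Neurons without a decaying fit go. Scaling k1 to the genome gives burden.

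The allowance may behave differently in fish, so I'll compare germline deletion recovery with zero and one dissenter.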